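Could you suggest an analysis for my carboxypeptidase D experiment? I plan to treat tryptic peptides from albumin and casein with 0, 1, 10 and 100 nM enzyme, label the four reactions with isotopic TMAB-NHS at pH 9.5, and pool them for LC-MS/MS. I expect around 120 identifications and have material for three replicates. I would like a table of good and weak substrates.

Build your table only from peptides lacking Cys, Tyr and His. At the bench, peptides with those residues give uneven TMAB channels that do not track dose in this assay, so an apparent loss can be a false substrate. Side reactions with reagent impurities are probably responsible. Leaving them out is your best bet, although it hasn't been shown to beat leaving them in.

1. Give each dose a different tag in each replicate, and check that losses stay with the enzyme.
2. Search with N-terminal and Lys TMAB, permitting nontryptic C-termini. Add variable oxidized Met, cyanylated Cys (+24.995 Da), and monoiodinated (+125.897 Da) and diiodinated (+251.793 Da) Tyr and His.
3. Drop and tally all Cys, Tyr and His peptides, unmodified versions included.
4. Calculate 1 − (intensity at 100 nM / intensity at 0 nM). Use at least 0.60 for good substrates and 0.20 to below 0.60 for weak ones. Many will drop only at 100 nM.

List rising products separately, and note beneath the table that preferences for Cys, Tyr and His remain untested.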